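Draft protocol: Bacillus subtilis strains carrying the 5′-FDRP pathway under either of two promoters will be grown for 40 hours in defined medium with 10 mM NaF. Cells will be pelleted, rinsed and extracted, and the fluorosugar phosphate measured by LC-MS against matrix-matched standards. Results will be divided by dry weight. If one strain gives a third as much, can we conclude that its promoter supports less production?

Comments: Unequal biomass is the first objection most readers will raise, but dividing by dry weight covers it.

More troubling is that part of each sample is rejected before the comparison. When groups lose different shares at such a step, the one retaining most appears richest. Sequencing surveys of food bacteria suffer this when reads from a second, related gene are deleted, shrinking the species that mainly yield that gene. Here the rejected part is the medium, so a strain that releases more could be mislabelled a poor producer.

Fluoride-fed Pseudomonas putida holds little of its 5′-FDRP, despite the charge, and most appears in the medium. Its membranes can be damaged without slowing growth, though export is also possible. Whether B. subtilis behaves alike needs checking before the promoters are ranked.

1. Retain medium, rinse and pellet from both strains.
2. Calibrate in medium below 1 µM, and spike pellets before extraction.
3. Calculate recovery-corrected amounts for equal culture volumes.
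4. Compare each strain's extracellular share, and rank by total per dry weight.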